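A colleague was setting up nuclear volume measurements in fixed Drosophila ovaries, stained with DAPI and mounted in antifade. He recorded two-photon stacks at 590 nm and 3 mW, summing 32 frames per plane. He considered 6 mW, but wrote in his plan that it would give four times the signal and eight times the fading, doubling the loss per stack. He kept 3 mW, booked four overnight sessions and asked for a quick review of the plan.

The exponent linking two-photon bleaching to power depends on the dye and its surroundings. His eightfold figure assumes an exponent of 3 that he never measured. For fixed DAPI in antifade near 590 nm, the better starting estimate is above 1 but no higher than 2, with signal following an exponent near 1.7.

Doubling power should therefore speed fading 2–4 times and raise signal about 3.2 times. Ten frames would replace 32, and the dose at equal counts would be about 0.6–1.2 times the present one. Even at the upper end, which he should plan on, he could cut scanning by two thirds for little extra bleaching.

The supporting evidence is narrow, so he should test spare ovaries in the same mountant. On fresh fields at 3, 4.5 and 6 mW, he should measure signal per frame, S, and the initial fading rate, k, corrected for laser drift. The slope of log k against log power gives his exponent. If k/S stays acceptable, and stacks at matched counts show unchanged volumes and no damage, he should use 6 mW.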